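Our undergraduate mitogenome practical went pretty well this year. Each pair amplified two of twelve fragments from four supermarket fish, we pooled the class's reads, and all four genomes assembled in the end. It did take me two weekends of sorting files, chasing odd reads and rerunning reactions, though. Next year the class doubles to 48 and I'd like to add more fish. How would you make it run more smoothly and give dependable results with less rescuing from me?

I'd give each pair just one fish and have students check their own reads before pooling. Splitting fragments across several fish invites swaps, and a mixed genome can still assemble neatly. Eight fish would suit 24 pairs: with three pairs per fish and eight PCRs per pair, every fragment is amplified twice independently, so most failures need no rerun.

1. Pilot everything a month ahead. Extract DNA from the inside of each fillet with a fresh blade, confirm the species by COI barcoding and test all twelve primer pairs. Keep the good products as backups. Choose distinct species with published mitogenomes, so that stray reads are obvious.
2. Hand out prelabelled strips containing primers, with single-use aliquots of hot-start master mix and template. Use 25 µl reactions with about 10 to 20 ng of DNA, filter tips and a blank for each pair. Keep each fish at its own bench and PCR products away from setup.
3. Assign sample names yourself, such as Fish03_Frag07_Pair12_F, and submit them from a fixed plate map. An asymmetric empty well reveals a rotated plate.
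4. Sequence only single bands with clean blanks, and timetable one session for students to repeat failures.
5. Have pairs trim and BLAST every read, then record its species, position and quality in a shared sheet. Accept only reads matching the expected fish and fragment.
6. Use one script or Geneious workflow to sort, assemble and flag gaps or disagreements. Test it on this year's data, and have groups check each other's overlaps and translations.

This design produces 192 products, or 384 reads in both directions. If that is too expensive, sequence one copy and hold the other in reserve, or drop to six fish. It is also worth pricing Nanopore sequencing of one amplicon pool per fish, which removes most file handling, though students lose the chromatograms.

Before buying anything, check this year's four genomes fragment by fragment for swaps, and replace the primer pairs that caused most reruns.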